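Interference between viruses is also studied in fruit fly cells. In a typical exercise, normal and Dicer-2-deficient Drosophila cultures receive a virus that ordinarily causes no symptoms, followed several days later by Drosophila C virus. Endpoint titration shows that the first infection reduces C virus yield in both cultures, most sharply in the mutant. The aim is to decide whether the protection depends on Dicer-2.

Most workers would first confirm equal seeding and equal growth of C virus alone, then declare Dicer-2 unnecessary. Neither control, however, tests whether the mutant tolerates the first infection. RNA interference may be what keeps that infection harmless. In its absence, cells can deteriorate after seeding and yield little C virus even though their normal protection has been lost.

Prepare companion wells of each line containing either the first virus alone or mock inoculum. Examine them microscopically and assay them with MTT up to the final collection day. Relative viability is 100 × infected signal / mock signal, calculated separately for each line. Present it next to the reduction in yield, log10(C-virus-only titre / doubly infected titre).

Dicer-2 can be judged dispensable only if protection persists while both lines remain comparably healthy. Where the mutant declines, its low yield probably reflects injury, and the gene's role remains unknown. This caution rests on limited observations in mosquito cultures, so the companion wells are needed to establish whether it applies to flies.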